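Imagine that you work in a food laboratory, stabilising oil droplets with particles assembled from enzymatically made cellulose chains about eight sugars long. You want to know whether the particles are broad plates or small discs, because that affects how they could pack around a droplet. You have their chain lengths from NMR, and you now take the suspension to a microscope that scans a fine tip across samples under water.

Your biggest decision is what to put underneath them. Begin with mica. Related, shorter chains bearing nitrophenyl labels show firm sheets there, while graphite makes them appear round and soft and frustrates the tip. Both give credible heights, so you could wrongly answer "discs" without noticing trouble. Let a concentrated drop, around 4 mg/mL, dry overnight, then wash it and add buffer. We don't know whether never-dried samples behave alike. This advice rests on little evidence, and your chains differ, so check one batch on both supports before trusting any shape.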